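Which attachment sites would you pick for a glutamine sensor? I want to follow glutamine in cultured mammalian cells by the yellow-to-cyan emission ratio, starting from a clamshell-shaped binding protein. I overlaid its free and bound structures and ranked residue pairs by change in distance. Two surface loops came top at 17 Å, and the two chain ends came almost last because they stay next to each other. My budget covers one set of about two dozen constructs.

Most people would insert both fluorescent proteins into the top-ranked loops. However, two bulky insertions can spoil folding or closure, even where small dyes work. Your ranking also misses rotation. Transfer depends on relative orientation as well as distance, so neighbouring ends can report binding without separating, and can yield more hits.

Spend the budget on donor–linker–intact binding protein–linker–acceptor. Cross five donors with five acceptors, including native and circularly permuted forms, and test all 25, because good pairings are hard to predict. Take full spectra with and without glutamine. Keep clones whose two peaks move reproducibly in opposite directions, accepting either sign of FRET change.

Then try three, five and seven residues in each linker independently, and confirm reversibility by donor lifetime. Titrate with glutamine, competitors and mixtures, and recalibrate in your cells.

This preference rests on few comparisons, and the mechanism is likely rather than proven. If your screen finds nothing, or the protein needs free ends, move to exposed loops away from the pocket.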